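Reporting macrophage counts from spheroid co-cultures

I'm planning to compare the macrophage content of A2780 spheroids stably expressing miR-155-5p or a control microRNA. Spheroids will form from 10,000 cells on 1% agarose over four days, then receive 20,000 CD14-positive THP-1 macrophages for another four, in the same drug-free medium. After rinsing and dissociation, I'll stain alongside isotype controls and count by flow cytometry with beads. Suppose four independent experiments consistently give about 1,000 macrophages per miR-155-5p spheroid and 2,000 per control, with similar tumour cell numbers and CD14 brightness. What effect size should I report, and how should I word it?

I start with 20,000 macrophages and end with 1,000 or 2,000, so I am counting about 5% or 10% of the input. The rest could have stayed in the medium, died, or attached loosely and left with the rinse. Those that joined the spheroid could also have died or left later. Any of these could differ between groups, so I can't single out recruitment, but each would still give a real difference in macrophage content at the endpoint.

Next I follow them through rinsing and dissociation. A2780 aggregates can be loose, so I wonder whether one type sheds fragments or digests less completely. Beads correct for the volume sampled, but not for cells lost before the beads are added. To create this result, though, macrophage recovery would have to halve in one group while tumour cell recovery stayed the same. With identical handling and similar tumour counts, that seems unlikely.

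At staining, I ask whether macrophages could be present but invisible, because enzymes clipped CD14 or miR-155-5p exposure lowered its expression. Hiding half of them should generally shift the remaining population towards the gate, and CD14 brightness is similar. A separate, wholly negative subset is possible, but nothing here suggests one. A2780 cells should not contribute appreciably to the CD14 gate.

I would therefore report a roughly 50% reduction, a ratio of about 0.5, or about 1,000 fewer macrophages per spheroid, with a 95% confidence interval calculated from the four experiment-level log ratios. My wording would be: "After four days of co-culture, miR-155-5p-expressing A2780 spheroids yielded approximately 50% fewer CD14-positive THP-1 macrophages than control spheroids (about 1,000 versus 2,000 per spheroid; four independent experiments), with similar tumour cell numbers." I would leave open whether entry, retention or survival explains the difference.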